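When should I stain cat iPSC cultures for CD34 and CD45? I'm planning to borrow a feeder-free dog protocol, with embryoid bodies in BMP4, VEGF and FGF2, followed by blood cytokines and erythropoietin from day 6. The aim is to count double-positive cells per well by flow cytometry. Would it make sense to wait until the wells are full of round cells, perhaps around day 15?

Aim for day 7. In dog cultures on that protocol, CD34+CD45+ cells show up mainly on days 6–7 and are undetectable by day 9, while round cells pile up until day 18 and turn almost wholly erythroid. Waiting could cost you the population you want.

That timing isn't established for cats, so check it. Count viable double positives in replicate wells daily on days 5–9 and on day 15, including floating and adherent cells, with feline-reactive antibodies and isotype controls. Use day 7 unless your counts clearly peak elsewhere.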